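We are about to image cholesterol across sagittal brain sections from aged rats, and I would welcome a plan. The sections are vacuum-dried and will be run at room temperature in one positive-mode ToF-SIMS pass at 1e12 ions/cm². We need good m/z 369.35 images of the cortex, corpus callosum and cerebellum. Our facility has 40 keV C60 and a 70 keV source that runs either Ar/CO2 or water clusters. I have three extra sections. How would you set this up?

Most people would reach for Ar/CO2, expecting less fragmentation to leave more cholesterol to count. However, signal also depends on ejection and ionisation. Under your conditions, expect Ar/CO2 to give weaker, less sharp images than 40 keV C60, with very little cholesterol visible in cerebellar grey matter.

Begin with water, which enhances ionisation and shows both grey and white matter. Use n = beam energy / (target energy per mass × mean constituent mass). At 70,000 eV, 0.20 eV/u and 18 u, that is about 19,400 molecules.

Next, use your extra sections to compare water with C60 at equal dose on untouched tissue. Average counts / (dose × area) over about five cortical and five callosal areas per beam, and inspect the cerebellum too. This check matters because C60 varies between labs, from giving the strongest signal to nearly missing grey matter. Stay with water unless C60 does better in the regions you need.

If you later want m/z 385.35 in negative mode, use water retuned to 0.35 eV/u, because both alternatives are weak in grey matter there.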